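**Background.** Actin staining in fruit fly testes is meant to show whether bundled sperm are being separated. It reveals cones that travel along each bundle, normally wrapping every sperm in membrane. Yet cones can travel without wrapping, a failure that electron microscopy exposes. Evidence that a process is under way overstates how often it finishes.

**Exercise.**

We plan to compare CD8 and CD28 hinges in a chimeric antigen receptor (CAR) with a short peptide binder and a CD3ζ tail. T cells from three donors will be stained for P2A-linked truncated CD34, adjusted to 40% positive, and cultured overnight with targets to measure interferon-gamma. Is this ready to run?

**Solution.** The count certifies an early step, so later failures will pass unnoticed. CD34, like the moving cone, shows activity: the transcript is being translated. Receptor accumulation, like wrapping, need not follow, and a culture short of receptor would seem to have an inferior hinge.

A P2A-linked marker can stain well while CAR protein is nearly absent in just one of two related constructs. Why, and how often, is unknown. Since short peptides are hard to stain, add a western blot before adjusting the cultures. Around day five, lyse five million cells per construct, plus untransduced controls, and probe for the cytoplasmic region of CD3ζ. Look for a CAR band above the endogenous 16 kDa band, and normalize on CD34 only if expression per transduced cell is comparable.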